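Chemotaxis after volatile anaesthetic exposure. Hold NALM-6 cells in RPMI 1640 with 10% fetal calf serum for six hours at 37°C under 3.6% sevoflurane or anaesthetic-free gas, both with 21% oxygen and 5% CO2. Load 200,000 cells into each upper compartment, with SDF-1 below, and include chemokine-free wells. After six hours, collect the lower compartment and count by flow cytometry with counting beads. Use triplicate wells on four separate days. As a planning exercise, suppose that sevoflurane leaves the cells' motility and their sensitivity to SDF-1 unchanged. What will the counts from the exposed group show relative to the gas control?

What does the cytometer actually register? It counts cells that reached the lower compartment, with beads correcting for the volume sampled. That number depends on migration, but also on how many live cells went in and whether they divided or died afterwards.

Could sevoflurane lower the count through survival or growth alone? Loading 200,000 cells after exposure removes any earlier difference in number. NALM-6 cells take roughly a day or more to double, so even complete arrest during the assay would cost only about 15%, and complete arrest is implausible. Delayed death would have to affect a sizeable fraction, which I doubt after this exposure in serum with matched oxygen and CO2.

I also wonder about carried-over anaesthetic, but it escapes during handling and incubation, and the trace remaining would not affect bead counting or the chemokine gradient. Cells that fall through or wander across should do so equally in both groups, as the chemokine-free wells will show.

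With motility and sensitivity unchanged, I expect the exposed counts to match the gas control, giving a ratio near 1 within ordinary assay scatter. Both groups should show similarly low background and a similar rise with SDF-1.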